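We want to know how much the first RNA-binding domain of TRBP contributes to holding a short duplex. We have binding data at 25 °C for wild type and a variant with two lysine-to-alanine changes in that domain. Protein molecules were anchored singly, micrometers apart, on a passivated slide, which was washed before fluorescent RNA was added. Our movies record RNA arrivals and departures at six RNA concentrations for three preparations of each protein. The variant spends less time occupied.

The analysis will use an ordinary one-site comparison. A Kd ratio can mislead when a protein with a disabled domain forms multimers, so that mutant and wild-type complexes contain different numbers of subunits. That requires protein molecules to meet. Here they are anchored individually and free protein has been washed away, so each measurement concerns one protein. No sizing series across protein concentrations is needed.

1. We will score each trace as bound or unbound, applying the same criteria to both variants. Protein-free areas of the slide will provide the rate of nonspecific RNA landings.

2. We will obtain koff from the bound dwell times, correcting for photobleaching and for events too brief to detect. Missed events matter most for the weaker variant, whose visits may be short.

3. We will plot the background-corrected arrival rate at unoccupied proteins against free RNA concentration. The slope gives kon, and Kd = koff/kon.

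4. We will check each Kd by fitting the fraction of time that active molecules are occupied to f = [RNA]/(Kd + [RNA]). If mutant binding is too weak to quantify by either route, we will give a lower limit for its Kd.

5. We will calculate ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], with RT = 0.592 kcal/mol. A tenfold loss of affinity corresponds to about 1.4 kcal/mol.

6. We will analyze each preparation separately and take the uncertainty from the variation among preparations, since molecules on one slide share a handling history.

The report will give both rate constants, both Kd values and ΔΔG. Because the protein count is the same in both complexes, we will interpret ΔΔG directly as the binding energy lost by disabling those first-domain contacts under these assay conditions.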